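RNA from sputum can leave a DNA-removal column still carrying bacterial DNA. The lysis buffer is meant for human cells, so tough bacteria probably stay shut during the step that should clear their DNA. Breaking them with small beads beforehand works better than repeated cleanup afterwards.

Kidney stones ground briefly by hand can culture negative despite holding live microbes, probably because these remain inside coarse pieces. Beating the stone to a slurry can recover them. In both cases, a treatment seems to miss whatever is still enclosed.

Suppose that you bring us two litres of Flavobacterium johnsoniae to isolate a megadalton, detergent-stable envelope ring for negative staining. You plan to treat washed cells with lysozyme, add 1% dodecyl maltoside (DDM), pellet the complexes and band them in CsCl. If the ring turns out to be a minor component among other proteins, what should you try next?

Look first at the step that must act on something still covered. Sheltered material tends to escape treatment and travel on with the sample. Here the outer membrane is the shelter, like the bacterial wall or the stone, and peptidoglycan is what lysozyme may miss. In this system, surviving fragments probably tie OmpA-like proteins into particles that pellet and band with the ring. You could mistake the result for poor expression, and a second gradient is unlikely to help.

The opening tool here is detergent rather than beads. Lyse in 1% DDM first, clarify, and spin at 140,000 × g for 40 minutes. Resuspend the pellet in 50 mM Tris pH 7.5, 500 mM NaCl, 1% DDM, 5 mM EDTA, protease inhibitors and 0.5 mg/mL lysozyme. Incubate for 15 minutes at 37 °C, then pellet again, which should leave the freed proteins in the supernatant. The evidence is qualitative, so run both orders on a split sample and identify the main bands by mass spectrometry.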